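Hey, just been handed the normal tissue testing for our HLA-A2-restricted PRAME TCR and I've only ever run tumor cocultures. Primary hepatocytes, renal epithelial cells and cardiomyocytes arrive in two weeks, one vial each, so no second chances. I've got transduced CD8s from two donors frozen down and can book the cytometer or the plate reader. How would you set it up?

I'd use the plate reader for IFNγ ELISA, with imaging plus LDH for killing, and the cytometer for CD107a on the T cells. Supernatants can be frozen and rerun, and the targets, which detach poorly, can stay in the plate. Confirm now that every lot is HLA-A*02:01-positive, and rehearse the whole assay on tumor lines, including each supplier's medium, since supplements such as hydrocortisone can suppress T cells.

Plate into 96-well plates at the suppliers' densities, roughly 50,000 hepatocytes on collagen, 20,000 renal cells and 50,000 cardiomyocytes on fibronectin. Stagger the runs: hepatocytes within a day or two, renal cells when nearly confluent, and cardiomyocytes after recovery, about a week if iPSC-derived. Thaw T cells the day before, and add them for 24 hours at 1:1 and 5:1, counting TCR-positive cells.

For each donor, run triplicates of PRAME T cells and matched untransduced or irrelevant-TCR cells. The essential control is each normal cell type pulsed with 1 µM PRAME peptide for an hour and washed, because a negative means little unless those cells can be recognized. Add targets alone, T cells alone, maximum lysis, and A2-positive tumor lines with and without PRAME. That takes about 40 wells per normal cell type. If cells allow, add targets pretreated overnight with 10 ng/mL IFNγ and washed well, to mimic inflammation, plus class I blocking wells. If they're short, drop the 24-hour 1:1 wells first.

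Reserve about 18 more wells per type for CD107a at 1:1, with the same T cell and peptide controls, because weak recognition can trigger degranulation with barely any cytokine. Add the antibody with the T cells, then brefeldin A and monensin after an hour, and collect the T cells at five hours. The gain on these cell types is uncertain, so titrate peptide during rehearsal to compare detection limits.

Photograph wells before and after, note cardiomyocyte beating, and run LDH on fresh supernatant. Live caspase-3/7 imaging is better if you can borrow an instrument, as dying T cells also release LDH. Define a flag beforehand, such as IFNγ twice the control, CD107a three standard deviations above it or reproducible excess death, and count degranulation or killing even without cytokine.

Watch the renal cells particularly, since kidney can express low levels of PRAME. Save a pellet of each cell type for PRAME qPCR and HLA typing to help explain any signal, and freeze spare renal cells for a repeat.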